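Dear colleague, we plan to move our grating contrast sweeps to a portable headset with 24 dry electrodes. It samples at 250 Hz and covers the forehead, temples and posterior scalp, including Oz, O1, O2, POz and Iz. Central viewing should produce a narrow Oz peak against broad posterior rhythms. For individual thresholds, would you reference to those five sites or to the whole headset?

The choice turns on having a sharp feature on a smooth, shifting background. Comparing a point with its immediate surround strips away much of such a background while retaining part of the feature. Comparing it with the entire field leaves more of both.

The whole-headset mean would probably retain your posterior rhythms and add movement noise from the forehead, costing you the low-contrast steps that locate the threshold.

I would try the five sites. With conventional caps, this reference behaves as a Laplacian and can deliver better z-scores and more reproducible contrast thresholds despite lower amplitudes. For your headset that remains a suspicion, because dry contacts can each generate their own noise, which neighbors cannot cancel.

Record two repetitions per pilot volunteer. Deal with poor contacts, confirm the narrow peak, and subtract the five-site mean, keeping Oz in it. Analyze the best single channel, as the five together now average to zero. Then process the same files with the whole-headset mean, and adopt the cluster if it gives higher z-scores, fewer failed estimates and better agreement.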